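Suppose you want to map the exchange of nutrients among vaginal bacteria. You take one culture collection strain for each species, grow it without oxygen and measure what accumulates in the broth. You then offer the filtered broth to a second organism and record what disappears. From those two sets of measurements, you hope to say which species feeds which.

Before drawing that map, establish that each donor strain can run the pathways you are measuring. Read its own gene sequences for interruptions, compare them with other isolates and assay its products against sterile medium. Only then consider type status. For Gardnerella vaginalis, this leads you to UPII 315-A, a formate producer like its relatives. The type strain, ATCC 14018, has an early stop codon in pyruvate formate-lyase and gives no detectable formate. Choose it by habit, and the arrow from Gardnerella to a formate-consuming neighbor can vanish from your map.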